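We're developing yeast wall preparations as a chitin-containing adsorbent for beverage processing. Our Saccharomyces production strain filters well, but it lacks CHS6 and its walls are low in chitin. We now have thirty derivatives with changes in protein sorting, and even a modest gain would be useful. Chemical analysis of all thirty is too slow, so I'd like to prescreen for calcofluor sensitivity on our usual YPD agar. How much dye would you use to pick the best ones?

Use roughly 50 µg/mL, but put it in neutral synthetic complete medium. On YPD, the modest gains you want can pass unnoticed, and going up to 100 µg/mL risks selecting fragile derivatives with no more chitin than the parent.

Combine 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL, sterilize and cool. Stir in 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to keep the calcofluor dissolved, and add the dye last.

The approach has only slight support, from a laboratory strain, so establish your own dose. Ideally, build apl6Δ and apl1Δ versions of your parent and check their chitin. Find the smallest dose that inhibits the first, expected to gain a little, but spares the second, expected to gain none.

Compare tenfold dilutions with the parent, with and without dye, after two and three days at 30°C. Send consistently dye-sensitive derivatives and uncertain ones for chemical analysis. Grow those samples in your production medium, because chitin content can change with the medium.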